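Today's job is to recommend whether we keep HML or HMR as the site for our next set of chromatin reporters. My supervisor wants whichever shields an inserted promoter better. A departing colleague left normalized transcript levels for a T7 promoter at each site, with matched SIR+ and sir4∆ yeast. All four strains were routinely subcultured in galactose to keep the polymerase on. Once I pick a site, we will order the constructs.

I cannot choose from these numbers alone, because they describe long-term escape. At HMR, sustained polymerase exposure can wear a barrier of over a hundredfold down to a few-fold. Two sites with very different initial protection might therefore look alike.

I will revive the strains without galactose and grow triplicates in selective 2% raffinose medium at 30°C, from OD600 0.15 to 0.7. After saving uninduced cells, I will add galactose to 2% and freeze samples at 30 minutes and at 1, 2, 4 and 8 hours, keeping the density constant.

For each site, I will quantify random-primed cDNA and divide reporter/control in sir4∆ by the same quantity in its SIR+ partner. Polymerase blots, controls without polymerase and an RNA dilution series will guard against uneven induction, background and undetectable signals.

Two hours is my provisional comparison point. That guidance comes only from HMR, so I must check that HML also gives strong sir4∆ transcription before SIR+ climbs. I will recommend the site with greater early repression, stating the time and noting that other promoters may behave differently.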